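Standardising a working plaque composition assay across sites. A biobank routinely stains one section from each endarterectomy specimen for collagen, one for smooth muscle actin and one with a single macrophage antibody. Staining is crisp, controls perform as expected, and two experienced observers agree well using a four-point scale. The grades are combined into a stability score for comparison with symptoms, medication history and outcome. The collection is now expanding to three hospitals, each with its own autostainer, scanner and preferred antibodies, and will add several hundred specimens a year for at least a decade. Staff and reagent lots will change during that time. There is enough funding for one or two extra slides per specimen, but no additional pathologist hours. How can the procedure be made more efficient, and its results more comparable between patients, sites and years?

I would replace routine grading with automated measurement of whole-slide scans, and stain and scan centrally. Posting blocks is easier than harmonising three laboratories. If staining must stay local, agree on the same clones and calibrate each platform with shared tissue.

Use CD68 for macrophages everywhere. Mac-2 (galectin-3) misses more of them in unstable plaques and possibly fewer after statins, so even crisp staining could bias your symptom and medication comparisons. If earlier grades used it, analyse them separately or restain for CD68.

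Standardise fixation (about 24 hours in buffered formalin), EDTA decalcification, section thickness and sampling, using the segment with the greatest plaque burden. Put a small control array on every slide, and overlap old and new reagent lots and control blocks before switching.

Train QuPath classifiers on material from all sites to report collagen, actin and macrophage staining as percentages of plaque area. Validate against held-out, previously graded slides. A technician can check outlines, with existing pathologist time redirected to flagged cases and a 5 to 10% audit. Keep the continuous measurements alongside the stability score, and account for site and batch in analyses.

Spend one extra slide on H&E or Movat for necrotic core and haemorrhage, which your panel does not directly assess. Use the other for macrophages at a second level, since inflammation is patchy.

Circulate reference sections every six months to detect drift. Above all, archive raw scans and versioned classifiers, so the whole collection can be reanalysed as methods improve.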